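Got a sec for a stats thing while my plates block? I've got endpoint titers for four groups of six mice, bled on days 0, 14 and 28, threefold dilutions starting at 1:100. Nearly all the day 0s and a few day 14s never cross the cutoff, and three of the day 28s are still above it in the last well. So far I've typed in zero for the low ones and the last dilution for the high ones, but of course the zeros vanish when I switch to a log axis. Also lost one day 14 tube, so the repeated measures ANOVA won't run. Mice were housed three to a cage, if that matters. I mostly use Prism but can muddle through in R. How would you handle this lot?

I'd analyze log titers with a mixed model, which tolerates the missing tube. Enter negatives as 50 and plot geometric means with the assay limits marked. Rerun the three high samples at further dilutions, or assign the next dilution step and flag them.

Plot day 0 but leave it out of the model, since it has almost no variance. In Prism, leave the missing cell blank, fit group, day and their interaction, and compare groups with Tukey's correction. If changing the substituted values alters your conclusions, use censored regression, such as brms in R.

Cage does matter, because cagemates aren't independent. Color points by cage and check in R with lmerTest: lmer(logtiter ~ group*day + (1|cage) + (1|mouse)), using unique IDs. With two cages per group, treat borderline differences cautiously.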